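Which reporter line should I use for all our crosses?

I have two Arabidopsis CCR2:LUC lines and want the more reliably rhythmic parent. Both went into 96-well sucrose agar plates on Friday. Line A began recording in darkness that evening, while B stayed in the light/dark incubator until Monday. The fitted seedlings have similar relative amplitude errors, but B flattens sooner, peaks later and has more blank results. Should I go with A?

Rerun both before choosing, loading six-day-old seedlings late in the day and recording from that dusk. Light/dark cycles spent in wells can increase damping and failed fits while delaying peaks roughly an hour each, so B's weekend could explain everything. That effect is known from just one lab, but your rerun will show whether B recovers.

Count the blanks too, since skipping them flatters weak rhythms. Add the number of failed fits to the summed relative amplitude errors, divide by all seedlings recorded, and cross the line that scores lower.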